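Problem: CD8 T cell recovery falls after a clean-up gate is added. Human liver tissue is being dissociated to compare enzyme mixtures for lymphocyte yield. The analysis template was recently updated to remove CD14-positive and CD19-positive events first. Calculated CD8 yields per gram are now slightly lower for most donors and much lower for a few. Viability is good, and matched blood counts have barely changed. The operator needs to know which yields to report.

Likely cause: The new gate removes real T cells. Some hepatic CD8 cells, including particularly active cytokine producers, bear CD14 that they appear to obtain from myeloid cells. Losses near one in ten are plausible, and some donors lose over four in ten.

Remedy: Exclude CD19 alone. If it shares a fluorochrome with CD14, stain fresh material with the two separated, using Fc block. Select lymphocyte-sized single live leukocytes, then CD3-positive, CD8-positive cells. Plot CD14 last, placing the threshold with a fluorescence-minus-one control. Report total yield and both subsets. The positive fraction is the share that CD14 exclusion removes.

Do not switch to HLA-DR, CD36, TLR2 or TLR4 for monocyte removal, because the same T cells carry these too.

Verification: Restored events should resemble other CD8 cells in size, CD45 and T-cell receptor staining. Larger events suggest attached monocytes, which imaging cytometry can reveal.

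Caution: Not every laboratory finds this population in quantity, and processing may contribute. Determine the fraction for each donor and enzyme mixture before blaming it for the shortfall.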